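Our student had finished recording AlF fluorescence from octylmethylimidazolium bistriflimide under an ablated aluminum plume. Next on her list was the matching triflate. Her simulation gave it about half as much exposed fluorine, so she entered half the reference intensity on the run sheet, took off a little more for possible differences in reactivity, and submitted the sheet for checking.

Most people would scale by exposure and add a margin, just as she did. Yet anion chemistry can overwhelm that margin, even between two CF₃-bearing salts. She should enter about 0.10 of the reference, a starting value based on triflate's measured response. Equal signal-to-noise then takes ten times the averaging if signal shot noise dominates, or a hundred times if background does. No common discount works, since tetrafluoroborate roughly equals bistriflimide with far less exposure. The evidence is narrow, so she should confirm each anion against her reference at matched fluence.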